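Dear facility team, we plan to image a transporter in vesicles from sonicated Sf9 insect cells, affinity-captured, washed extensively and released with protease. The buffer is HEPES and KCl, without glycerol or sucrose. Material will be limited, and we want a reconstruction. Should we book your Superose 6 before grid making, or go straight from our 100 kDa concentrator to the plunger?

Buffer additives are the usual fear for contrast, but you have left out glycerol and sucrose.

Your options differ in whether large particles ever part company with smaller ones that a filter retains. Such material can be individually invisible and still drown a weak signal. Insect proteins, fragments and protease would probably do that to your transporter, so the shortcut could save sample and yield unusable images.

Book the column. Size exclusion can markedly sharpen and spread cell-derived vesicles even after long washes, without sorting the vesicles at all. The evidence comes from one channel, so treat the benefit for yours as unconfirmed. Bring 0.5 ml, spun at 10,000g for 2 minutes. We'll run the Increase 10/300 in your elution buffer, pool the void at about 8.5–9 ml, concentrate to 30 µl and freeze immediately. Hold back some eluate, so that we can compare contrast and class averages at equal vesicle concentration and similar ice thickness.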